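Size separation of plasma is meant to identify which protein carries a drug. A fat-linked oligonucleotide runs at albumin's position, yet can stay there when albumin is missing, possibly because similarly sized proteins bind it too.

Sizing columns also serve to polish antibody fragments from bovine plasma, but the cow's light chains can emerge with the product and inflate its apparent purity. In neither case does one peak establish one substance.

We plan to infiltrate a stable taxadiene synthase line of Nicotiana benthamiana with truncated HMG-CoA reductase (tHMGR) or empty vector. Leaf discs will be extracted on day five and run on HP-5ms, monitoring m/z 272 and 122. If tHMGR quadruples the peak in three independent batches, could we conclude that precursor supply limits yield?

This assay also names a substance by where it emerges, so any companion is counted with it. Taxadiene is the presumed occupant, like albumin, while the leaf supplies a hidden one, like the light chains. The whole gain could be false in every batch. HMGR, especially tHMGR, raises a native compound that almost coelutes and shares m/z 272, 257, 122 and 107. Before concluding anything:

1. Express tHMGR in wild-type plants, which lack the synthase.
2. Take full scans, and inspect the peak's front for 218, 203, 175 and 147.
3. Change the oven program or column until mixed booster-only and synthase-only extracts resolve.
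4. Integrate only taxadiene, or report the effect as undetermined if separation fails.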